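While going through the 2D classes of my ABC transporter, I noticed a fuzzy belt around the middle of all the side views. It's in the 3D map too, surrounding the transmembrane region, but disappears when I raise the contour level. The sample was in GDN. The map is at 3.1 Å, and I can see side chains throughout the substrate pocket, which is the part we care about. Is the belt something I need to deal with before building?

No, you can go ahead and build. The belt is the GDN micelle, along with any lipids carried through the purification, covering the hydrophobic surface that normally sits in the membrane. Its molecules are arranged differently in every particle, so they average into weak, smooth density that disappears at a higher contour while the ordered protein remains. With side chains visible throughout the pocket at 3.1 Å, there is no reason to subtract it or reprocess.

Build into the sharpened map at a contour that suits the side chains, and keep the unsharpened map open alongside it for loops and helix ends, which sharpening can break up. Leave the belt unmodeled. You may find a few elongated densities packed against the helices that persist after the rest has faded. These are often ordered lipid or detergent, but only assign them if the shape supports it, since the steroid group of GDN is hard to distinguish from cholesterol or CHS at this resolution.

The same care applies to any extra density in the substrate pocket, because detergent can bind in ABC transporter cavities. Check that it appears in both half maps, and compare the fit of GDN before calling it substrate.

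For figures, the belt is actually useful. A low-pass filtered map, shown as a transparent surface at low contour around the protein, marks the approximate position of the membrane nicely.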